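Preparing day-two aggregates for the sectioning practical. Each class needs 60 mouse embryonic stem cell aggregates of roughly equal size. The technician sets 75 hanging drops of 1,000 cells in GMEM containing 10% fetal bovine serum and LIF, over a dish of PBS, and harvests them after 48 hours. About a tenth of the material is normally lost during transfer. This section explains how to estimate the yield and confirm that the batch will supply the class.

The number of aggregates in a hanging drop depends on its medium. Serum-free N2B27 typically gives several unequal ones, but these drops contain serum and LIF, so the usual expectation of one per drop applies.

1. Calculate yield as drops × recovery, because each drop contributes one aggregate. Here, 75 × 0.9 gives about 67, which is enough.
2. Record the starting size as roughly 1,000 cells, since each drop's cells gather together.
3. Harvest as usual and count the aggregates, so that any transfer losses are known before class.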